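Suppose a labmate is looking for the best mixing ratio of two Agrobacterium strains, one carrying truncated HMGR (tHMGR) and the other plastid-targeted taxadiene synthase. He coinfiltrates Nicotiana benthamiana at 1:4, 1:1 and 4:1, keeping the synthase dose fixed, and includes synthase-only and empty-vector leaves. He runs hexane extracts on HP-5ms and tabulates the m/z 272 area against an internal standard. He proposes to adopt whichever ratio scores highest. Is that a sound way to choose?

He should first infiltrate tHMGR without the synthase at each dose. tHMGR raises a host compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107, so his winning ratio could simply make the most host compound. Empty-vector leaves cannot reveal this. Have him compare full scans of booster-only, synthase-only and combined extracts for the extra ions at 218, 203, 175 and 147. Where there is overlap, he can first try another oven program or column. He should rank ratios on resolved taxadiene only, and otherwise leave the optimum undetermined.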